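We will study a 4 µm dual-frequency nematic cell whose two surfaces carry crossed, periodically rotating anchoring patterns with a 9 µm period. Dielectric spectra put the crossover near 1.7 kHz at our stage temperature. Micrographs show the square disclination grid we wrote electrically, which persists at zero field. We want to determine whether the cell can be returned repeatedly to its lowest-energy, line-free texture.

Each reset will begin with a downward sweep from 5 kHz to 1 kHz at a constant 8 Vrms, lasting tens of seconds. Strong director fluctuations near crossover destabilize the lines. Low-frequency drive alone can stand the bulk upright while leaving the grid able to return, even at higher voltage. We will then hold at 1 kHz until the cell is mostly vertical and line-free, and switch off. Because failure rates are unknown, we will score repeated cycles after zero-field relaxation, also without polarizers, and slow the sweep if grid patches reappear.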